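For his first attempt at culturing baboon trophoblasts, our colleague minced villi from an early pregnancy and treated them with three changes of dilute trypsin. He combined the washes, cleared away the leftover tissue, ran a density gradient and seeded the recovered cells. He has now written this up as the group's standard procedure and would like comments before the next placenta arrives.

Continue to eight digests next time, keeping each separate and giving the added rounds 30 minutes of agitation in 0.2% trypsin at 37 °C. In early rhesus villi, late rounds can supply much more plentiful, purer trophoblasts with little stroma, so his leftovers may have held the best cells. Baboon tissue needs its own check. Purify each fraction, culture it for 24 hours, and score cells positive for cytokeratin 7 but negative for vimentin. Adopt the rounds that reach 90% purity and also yield, attach and thaw well.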